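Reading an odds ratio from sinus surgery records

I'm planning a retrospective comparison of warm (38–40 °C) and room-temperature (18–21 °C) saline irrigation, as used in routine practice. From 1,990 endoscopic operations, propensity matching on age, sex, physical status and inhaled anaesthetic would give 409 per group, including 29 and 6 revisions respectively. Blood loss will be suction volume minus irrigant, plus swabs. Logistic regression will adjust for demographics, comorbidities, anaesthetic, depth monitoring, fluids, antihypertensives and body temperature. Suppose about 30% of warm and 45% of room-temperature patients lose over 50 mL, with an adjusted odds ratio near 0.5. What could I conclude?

Revisions are commoner in the warm group (7.1% versus 1.5%), so could they explain the gap? There are only 23 extra revisions against roughly 61 fewer patients exceeding 50 mL. Even if no warm revision and every room-temperature revision crossed that threshold, excluding them would leave about 32% versus 44%, an odds ratio near 0.6. If revisions bleed more, as seems likelier, the imbalance slightly understates the benefit.

You could therefore conclude that, in these observational records, warm irrigation is associated with about half the odds of losing over 50 mL. That corresponds to a one-third lower risk, or about 15 fewer patients per 100.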